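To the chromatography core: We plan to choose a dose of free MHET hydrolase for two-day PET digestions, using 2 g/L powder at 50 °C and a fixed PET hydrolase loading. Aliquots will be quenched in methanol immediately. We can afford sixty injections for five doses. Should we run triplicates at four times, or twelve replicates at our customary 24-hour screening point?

Reply: Reaction continuing in the autosampler queue won't trouble you, because you quench on sampling. What concerns me is screening at one time for a process that ends at another. When an ingredient has an immediate cost and a delayed return, the ranking of its doses can reverse in between.

Your helper's return comes from removing the inhibitory intermediate MHET, which is scarce at first. Its cost may come from obstructing the PET hydrolase, though that is unproven. Twelve replicates could therefore give you a very precise reason to reject a useful enzyme.

Take the four times. Conversion can decline with helper dose at 24 hours, even as the product gets purer, yet peak near one helper per three hydrolases at 48. Findings vary between groups, so test your pair at 0, 1:6, 1:3, 1:2 and 1:1, sampling at 12, 24, 36 and 48 hours. We will sum terephthalic acid, MHET and the diester BHET. Divide each total by the matching helper-free total, and choose from the 48-hour values.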